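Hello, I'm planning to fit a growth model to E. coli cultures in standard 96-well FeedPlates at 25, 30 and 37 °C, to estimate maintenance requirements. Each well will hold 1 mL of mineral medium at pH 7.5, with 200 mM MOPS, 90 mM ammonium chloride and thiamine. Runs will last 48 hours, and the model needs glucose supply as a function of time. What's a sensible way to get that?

Your model will treat as a known input something that actually arises from contact between a material and a solution. Such a flux can depend on the solution's chemistry as well as its physical properties, and any error in it passes silently into the fitted parameters.

Since release is osmotic, you might naturally measure it in a buffer of the right osmolality and pH. But your ammonium chloride matters too. The standard plate's apparent rate falls from around 0.2 to 0.1 mg/h with ammonium, flattening beyond about 20 mM. The explanation may be that glucose reacts with ammonia in the matrix, though that isn't established. An ammonium-free calibration would credit your cells with twice the glucose, making them seem far more costly to grow and maintain.

Fill spare plates of the same type with your exact medium, leave out the cells, and incubate at each temperature. Take three separate wells per time point across the 48 hours, and use weight loss to correct for evaporation. Fit glucose mass as v × t + m0, keeping m0 because it represents the early burst. At 37 °C, expect v near 0.093 mg/h and m0 near 0.9 mg, with a rate about a fifth lower at 25 °C. Give the model those three fitted lines, and estimate maintenance only from the period after the batch phase, when residual glucose is near zero and oxygen transfer has settled to a low plateau.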